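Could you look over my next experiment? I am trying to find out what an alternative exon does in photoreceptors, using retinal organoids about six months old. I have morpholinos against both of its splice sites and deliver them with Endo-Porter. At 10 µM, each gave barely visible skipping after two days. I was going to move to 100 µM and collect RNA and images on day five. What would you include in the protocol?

I would keep the concentration low and run the experiment for a month. Your schedule suits monolayers, where skipping tends to peak within a week. In mature organoids it can keep climbing, so your faint bands may come from perfectly good oligos. One 10 µM dose may yield about a third skipped by week four, and weekly doses over half. At 100 µM you risk imaging toxic damage.

1. Rank the acceptor and donor oligos in a brief concentration series. They may separate only at concentrations you cannot use for the main experiment.

2. Set the working concentration by lactate dehydrogenase release, starting near 10 µM. Expect toxicity to increase from around 25 µM, and accept weak early skipping.

3. Give the better oligo once to one group and weekly to another, with a control oligo on each schedule. Write down every medium change, since these govern how long a single dose stays available.

4. Collect weekly for four weeks or more. Percent skipping is 100 × skipped / (skipped + full-length). Collect controls on the same days, because natural inclusion shifts with age.

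5. If you need more skipping, add weeks or doses before increasing concentration. If the final harvest is highest, you have yet to find the peak.

6. Verify by quantitative PCR. When baseline inclusion is nearly complete and total transcript is steady, the percentage loss of exon-containing transcript should approximate your gel value.

7. Image late, as outer segment changes may need four weeks to become clear.

8. Measure total mRNA and protein. Even an in-frame skip can reduce protein, so compare with a knockdown of all isoforms before crediting the exon with a phenotype.

The evidence for this timing is slim and ends at four weeks, so trust your own curve. Dividing cells, other chemistries or delivery methods, and nonsense-mediated decay could all change it.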